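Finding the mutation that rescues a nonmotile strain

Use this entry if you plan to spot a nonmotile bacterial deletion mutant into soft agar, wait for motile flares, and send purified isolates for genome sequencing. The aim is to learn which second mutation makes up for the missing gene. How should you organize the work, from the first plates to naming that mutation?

1. Put several independent wild-type colonies through the same selection, picking their edges identically. This matters most, because soft agar selects on normal cells too, and unselected stock cannot reveal that.

2. Sequence those isolates, independent escapers and both parents. Simply counting escapers' hits can mislead. In Listeria monocytogenes EGD-e, fliM mutates in rsbX-deletion escapers and at wild-type edges, while the probable suppressors scatter across the SigB pathway. Your controls test for something similar in your strain.

3. Compare backgrounds by gene, since substitutions can differ. Wild-type hits show that recurrence doesn't require the defect. Their absence is weak evidence with few isolates.

4. Group escapers' changes, including large deletions, by pathway, looking for convergence that would counteract the defect. Rank shared genes lower but retain them, since true suppressors can benefit wild type.

5. Test causation by rebuilding the candidate and any shared mutation, separately and together, in the unselected mutant. Put the shared one into wild type too.

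6. Score before new mutants can emerge and mimic rescue. Credit the allele or combination that restores motility by then.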